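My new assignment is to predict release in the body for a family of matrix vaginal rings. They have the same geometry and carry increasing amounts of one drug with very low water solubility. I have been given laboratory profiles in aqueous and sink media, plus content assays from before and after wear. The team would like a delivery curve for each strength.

Ordinarily I would rescale all the sink curves by one factor, but that assumes the polymer always limits delivery. Under a millilitre of vaginal fluid can apparently saturate even while absorption continues, making further loading almost useless.

I will look for superimposed aqueous profiles, then see whether the mass lost during wear levels off too. That check matters because the saturation explanation is only inferred. Then I will slow each strength's fitted sink rates by its own factor, keeping pool sizes fixed, until predicted release at removal matches its content assays.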